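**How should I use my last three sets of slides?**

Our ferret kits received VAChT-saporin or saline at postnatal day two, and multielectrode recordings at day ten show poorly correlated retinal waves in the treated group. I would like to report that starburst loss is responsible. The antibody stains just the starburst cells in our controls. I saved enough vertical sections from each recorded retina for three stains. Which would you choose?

**Best answer**

Most people would pick ChAT, another amacrine marker and a ganglion cell marker. That panel can look reassuring even when most horizontal cells are gone. Killing depends on uptake and vulnerability in living cells, so neither clean staining nor distance from the target guarantees survival.

Choose ChAT, calretinin and Brn3a, with DAPI for thickness. Calretinin is the crucial choice because it reveals both horizontal cell types in ferret. Count these along the outer border of the inner nuclear layer, separately from the ganglion cells it also labels.

At matched eccentricities, get cells per millimeter for each kit. Calculate 1 − (treated density / control density) for every class and compare it with the starburst value. A nonsignificant drop does not establish sparing. If horizontal cells seem depleted, confirm by co-staining for calbindin, which labels the A type.

This collateral loss is not known to occur with every regimen. If you find it, say that the treatment disrupted waves and that the starburst contribution remains undetermined.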